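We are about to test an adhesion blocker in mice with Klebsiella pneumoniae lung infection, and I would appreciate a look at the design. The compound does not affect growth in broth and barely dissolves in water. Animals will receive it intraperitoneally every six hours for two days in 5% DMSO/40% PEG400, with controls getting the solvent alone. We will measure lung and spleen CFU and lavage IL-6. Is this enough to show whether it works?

What catches my eye is that a compound which spares growth is travelling in solvents that can suppress it. At 40%, PEG400 halts Pseudomonas aeruginosa in culture, and your mixture can reduce organ burden and cytokines from a distant injection site. If it eases the pneumonia in both arms, your blocker has less to prevent, and the solvent control cannot give that signal back. The evidence is thin and comes from Pseudomonas, so Klebsiella needs its own check.

Reformulate in 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin, starting from dry compound. Divide mg/kg by mL/kg to get the required mg/mL. Verify pH and tonicity, filter-sterilize, and confirm content and stability.

Next, record Klebsiella growth curves with and without the carrier at equal nutrient strength, watching for any slowing. Then compare carrier with an equal volume of saline in infected mice over the full two days, measuring CFU and IL-6. Proceed only if the difference is minor relative to the benefit you expect, and include both groups in the efficacy study.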